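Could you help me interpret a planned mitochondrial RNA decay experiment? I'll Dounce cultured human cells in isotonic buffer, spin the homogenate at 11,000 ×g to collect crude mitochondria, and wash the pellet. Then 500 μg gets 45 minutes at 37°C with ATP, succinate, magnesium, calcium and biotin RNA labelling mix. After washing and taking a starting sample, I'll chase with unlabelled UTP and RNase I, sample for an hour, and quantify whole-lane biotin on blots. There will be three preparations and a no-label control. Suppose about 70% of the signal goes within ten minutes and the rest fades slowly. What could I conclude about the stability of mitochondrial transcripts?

Whole-lane biotin reports RNA made by any polymerase in the pellet, so what the pellet contains is decisive. Your homogenate goes straight to 11,000 ×g without a low-speed clearing spin. Essentially all the nuclei and unbroken cells will therefore come down with the mitochondria, and washing will not separate them.

Nuclei supplied with magnesium and nucleotides continue elongating their transcripts and readily incorporate biotin-UTP, as in a nuclear run-on assay. The label reaches them easily, whereas it must cross the inner membrane to reach mitochondrial polymerase. Nuclear RNA could thus make up much or most of your starting signal.

The chase then adds RNase I, which can enter isolated nuclei but cannot reach the matrix of intact mitochondria. Rapid digestion of exposed RNA, followed by slow loss of protected RNA, would produce just the curve you describe. The slow portion may include mitochondrial transcripts, but also protein-shielded nuclear fragments. Neither replication nor the no-label control distinguishes these origins.

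Clear the homogenate twice at about 700 ×g, check nuclear depletion, and digest exposed RNA before taking the starting sample. Then confirm the identity of the labelled RNA by streptavidin capture and probing for mitochondrial and nuclear transcripts.

As planned, you could not infer a mitochondrial half-life or an unstable mitochondrial population. The early 70% loss most likely reflects your added RNase digesting accessible, largely nuclear RNA.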